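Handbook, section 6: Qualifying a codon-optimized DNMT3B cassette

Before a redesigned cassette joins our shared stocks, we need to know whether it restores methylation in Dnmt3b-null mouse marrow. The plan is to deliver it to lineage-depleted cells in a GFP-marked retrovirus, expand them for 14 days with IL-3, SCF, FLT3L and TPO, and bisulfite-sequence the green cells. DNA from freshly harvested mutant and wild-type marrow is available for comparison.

The tested cells spend two weeks in cytokines, while the references spend none. Dnmt3b-null marrow cultured this way with empty vector alone ends up more methylated at its hypomethylated regions than fresh mutant marrow, so a dead cassette can pass as partly active.

1. Divide each lineage-depleted preparation among empty vector, the cassette and wild-type DNMT3A1. The first measures background gain, and the last shows what a working enzyme achieves.
2. Transduce in parallel, culture identically and sort GFP-positive cells on the same day. This step matters most, because the control must share the cassette's culture history.
3. Bisulfite-sequence all three arms and both fresh references. The references show the original deficit.
4. Define hypomethylated regions from fresh mutant versus wild-type marrow, and score that list in every arm, so that all values describe the same DNA.
5. Subtract empty-vector methylation from cassette methylation. Subtracting the fresh mutant value would count the background as activity.

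Admit the cassette to the shared stocks only if it consistently exceeds its day-14 empty-vector partner.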